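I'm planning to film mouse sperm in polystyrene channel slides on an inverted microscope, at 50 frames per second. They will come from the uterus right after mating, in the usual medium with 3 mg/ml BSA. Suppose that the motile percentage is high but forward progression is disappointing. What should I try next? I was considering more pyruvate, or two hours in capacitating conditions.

Best answer: Plenty of motion with little travel would make me examine the contact between cell and container. An object held at one end can work hard without advancing, and extra fuel won't untie it. If the plastic holds your sperm, you could spend weeks improving the medium for healthy cells.

Polystyrene needs its own check, but on glass most freshly ejaculated mouse sperm stick by the head even with BSA, unlike epididymal sperm. Seminal secretions are the probable reason. Waiting two hours leaves about four in ten stuck, and those released are hyperactivated.

Inspect the video for fixed heads. If they are common, change the surface, starting with a glass chamber coated on both faces with a dried film of 0.5–1% agarose. Compare it with your channels using one fresh ejaculate, and look for attachment around 10% or lower with undiminished beating.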